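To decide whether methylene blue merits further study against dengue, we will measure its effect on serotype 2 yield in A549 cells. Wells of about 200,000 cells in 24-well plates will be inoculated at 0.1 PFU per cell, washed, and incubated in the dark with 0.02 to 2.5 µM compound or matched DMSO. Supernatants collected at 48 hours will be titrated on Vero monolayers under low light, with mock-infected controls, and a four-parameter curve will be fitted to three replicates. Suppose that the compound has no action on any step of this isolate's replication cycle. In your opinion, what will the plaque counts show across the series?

The main way methylene blue could lower your counts without affecting replication is by damaging virus after release. It travels with the supernatant and, when illuminated, generates singlet oxygen, which inactivates enveloped viruses such as dengue. Your top concentrations are in the range used to photoinactivate plasma, so this could produce a convincing dose response. That process uses intense illumination, however. Dark incubation and brief handling in low light should deliver orders of magnitude less exposure. The vulnerable moment is harvest, when the dye is undiluted, so keep the cabinet lamp off, wrap the tubes and avoid viewing those wells under the microscope beforehand.

Dye could also carry over onto the Vero cells. With a rough expected yield of 100,000 to a million PFU per ml, you will count wells diluted about a thousandfold or more. That leaves at most a few nanomolar, too little to plausibly affect the monolayer or plaque development.

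Methylene blue also undergoes redox cycling in the dark, which could stress A549 cells and reduce yield indirectly. Some metabolic change at 2.5 µM is plausible, but a severalfold fall in titre would require substantial injury, which is unlikely across most of this range. Check parallel wells by cell counting, since the dye can interfere with colorimetric and redox viability assays. Your matched DMSO covers the solvent.

I expect an essentially flat series, with titres near the DMSO control within ordinary plaque assay scatter, roughly twofold, and no plaques from mock wells. The four-parameter fit will have no meaningful midpoint, so report no inhibition up to 2.5 µM instead of any EC50 the software extrapolates.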